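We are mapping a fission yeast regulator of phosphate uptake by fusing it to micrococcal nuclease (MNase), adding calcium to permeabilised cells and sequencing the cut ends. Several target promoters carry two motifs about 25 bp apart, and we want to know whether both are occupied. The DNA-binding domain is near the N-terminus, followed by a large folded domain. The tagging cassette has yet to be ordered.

1. Keep the standard linker of about 33 residues, including triple FLAG and cloning residues, before MNase residues 83–231. Shortening it is an unreliable way to tighten cuts. The folded domain may hold the C-terminus away from DNA, so a short tether could abolish cleavage.
2. Consider an N-terminal fusion too, because changing ends can change which flanks are cut.
3. Check for a calcium-dependent DNA smear before making further strains. Healthy growth does not demonstrate reach.
4. Sample between 10 and 60 seconds and choose the best signal over background at known sites, since long digests add weak sites.
5. Multiply end counts per base by genome size divided by mapped fragments, then subtract identically scaled free MNase counts.
6. Average strong, isolated motifs in one orientation, because one site can give several peaks. Interpret each pair using that profile and single-motif mutations.

The linker evidence covers only a few budding yeast proteins, so test any shorter design beside the long one.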